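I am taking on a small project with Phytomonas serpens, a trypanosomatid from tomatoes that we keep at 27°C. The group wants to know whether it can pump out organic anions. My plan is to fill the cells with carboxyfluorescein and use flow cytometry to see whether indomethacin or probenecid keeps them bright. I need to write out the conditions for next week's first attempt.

First I must set up loading and efflux at 37°C, alongside a matching set at 27°C. My instinct would be to use only the culture temperature, but that makes transport easy to miss in Y strain Trypanosoma cruzi epimastigotes. Those cells also grow at 27°C, where these two drugs barely move them into the bright gate, while at 37°C a third to a half cross over. I can't assume that a plant parasite will behave alike, and the paired sets will tell me.

Each set gets a solvent control, 600 µM indomethacin, 7.5 mM probenecid and 200 µM MK-571 in separate tubes. I will load in glucose-containing RPMI with 5 µM carboxyfluorescein diacetate, switch to dye-free medium at 30 minutes, and measure at 60, with the drugs present all along. Warm samples will be gated against warm controls, and cool against cool.

Heat could injure this organism, so every 37°C tube also gets a dead-cell stain. I'll reserve two water baths and lead with the warm one.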